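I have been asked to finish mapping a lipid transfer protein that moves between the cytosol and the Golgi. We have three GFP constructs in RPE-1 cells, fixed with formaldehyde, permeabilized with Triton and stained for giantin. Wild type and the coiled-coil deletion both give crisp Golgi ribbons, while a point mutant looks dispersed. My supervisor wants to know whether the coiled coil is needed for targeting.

Most people would compare ribbons and call it dispensable. But detergent can wash out cytosol, making a tiny bound remnant look normal, and my dispersed mutant doesn't exclude that. Processing can also erase real targeting. Labs report mixed effects, so I'll check every construct live and fixed. At near-endogenous expression, I'll mask the Golgi in living cells using an independent marker, subtract background, and compare 100 × summed Golgi GFP / summed whole-cell GFP with wild type. Until then, the requirement is unresolved.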